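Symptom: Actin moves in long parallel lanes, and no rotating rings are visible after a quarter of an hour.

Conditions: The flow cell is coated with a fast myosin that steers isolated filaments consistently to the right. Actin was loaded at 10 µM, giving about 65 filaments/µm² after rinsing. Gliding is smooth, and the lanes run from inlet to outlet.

Likely cause: There is too much actin. Crowding appears to stabilise the lanes set up by perfusion, which filaments must leave to close into rings. Longer imaging only partly compensates.

Remedy: Prepare a fresh cell with about 2.4 µM filamentous actin, including a labelled trace. Bind it without ATP, rinse, and then supply ATP. Adjust the loading until labelled count/(area × labelled fraction) is near 15 filaments/µm², and expect mature rings in roughly ten minutes. This target rests mainly on one motor, so try neighbouring densities with yours.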